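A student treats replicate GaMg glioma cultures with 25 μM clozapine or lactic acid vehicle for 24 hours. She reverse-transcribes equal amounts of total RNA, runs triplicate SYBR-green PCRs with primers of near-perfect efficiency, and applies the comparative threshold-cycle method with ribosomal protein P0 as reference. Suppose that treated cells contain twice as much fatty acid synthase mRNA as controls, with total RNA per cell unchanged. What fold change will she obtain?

The comparative threshold-cycle method reports the change in fatty acid synthase mRNA divided by the change in P0 mRNA. Since total RNA per cell is unchanged, equal RNA inputs represent equal numbers of cells, so the treated reactions start with twice as much target. With near-perfect primers, that brings the threshold forward by one cycle.

The main question is whether clozapine also moves P0. A 1.5-fold rise would shrink the result to about 1.3, and a doubling would erase it. However, P0 is an abundant, long-lived message, and ribosomal protein production in mammalian cells is adjusted largely through translation. It is not a typical target of the SREBP pathway through which clozapine induces lipid synthesis genes. Unchanged total RNA, most of which is ribosomal, also argues against a large shift in ribosome production, although it does not prove that P0 is stable. A drift of roughly 10 to 20% is plausible, which would still give about 1.7 to 2.5. Because she loads equal RNA, she can check this directly by comparing raw P0 threshold cycles between groups.

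Saturation could also compress the difference if reverse transcription or PCR ran short of reagents. But fatty acid synthase is probably well under 1% of the mRNA, so doubling it adds almost nothing to the load on the reverse transcriptase. The threshold is read during exponential amplification, before reagents become limiting. Even an efficiency of 95% would only turn a true 2.0 into an apparent 2.05, which is smaller than the roughly 15% error from an ordinary 0.2-cycle variation.

She should obtain about a 2-fold increase. Fatty acid synthase will cross the threshold about one cycle earlier in treated samples while P0 stays essentially put, giving a ΔΔCt of about −1.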